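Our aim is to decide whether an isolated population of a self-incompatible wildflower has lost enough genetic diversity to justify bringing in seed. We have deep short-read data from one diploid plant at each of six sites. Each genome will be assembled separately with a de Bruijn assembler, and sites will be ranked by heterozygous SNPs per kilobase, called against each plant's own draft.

Ranking will wait until each draft is validated, because a diverse plant can look inbred when its alleles assemble separately and attract their own reads. We will estimate haploid size and heterozygosity from raw k-mers, then measure depth and SNPs per base from deduplicated alignments. An overlong, fragmented draft with both measures below expectation will be rebuilt using nearby settings, as one increment can matter. Removing short contigs would leave lost sequence unrecovered. Regions with both measures elevated will be examined for collapsed copies, which can exaggerate diversity.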